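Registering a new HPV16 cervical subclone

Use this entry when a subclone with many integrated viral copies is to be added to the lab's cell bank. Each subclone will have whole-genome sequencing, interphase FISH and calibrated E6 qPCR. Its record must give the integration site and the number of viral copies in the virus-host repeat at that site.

1. Enter the qPCR result as total copies per cell only. Virus-only tandem arrays coexist with virus-host arrays in W12 subclones. A single major breakpoint pair, a single prominent focus and equal viral and flanking copy numbers do not exclude them.

2. Perform fiber-FISH to identify the arrangements. Use 200 ng of 8 kb viral probe plus 620 ng of 25 kb flanking probe per 20 µL, and counterstain.

3. Score all virus-positive fibers, because requiring flanking signal discards virus-only stretches. These appear continuous, whereas alternating arrays appear spaced. Fibers often break, and their proportions do not measure copy shares.

4. Blot DNA from the sequenced passage with a full-length viral probe and a diluted viral standard. Run a non-cutter digest to expose episomes, and a separate single-cutter digest whose junction bands resolve from genome length.

5. Divide junction-band signal by total viral signal in the single-cutter lane. The genome-length band counts only toward the total, because it represents head-to-tail repeats or episomes.

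6. Multiply total copies by this fraction. Register the product as the array's approximate culture average, and list the rest as unplaced.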